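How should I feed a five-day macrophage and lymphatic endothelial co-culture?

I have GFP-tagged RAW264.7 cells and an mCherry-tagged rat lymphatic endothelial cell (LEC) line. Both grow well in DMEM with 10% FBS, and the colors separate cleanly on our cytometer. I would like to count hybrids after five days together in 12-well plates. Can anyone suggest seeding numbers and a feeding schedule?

The detail that matters is your 10% FBS. It supports growth but nearly abolishes fusion, so expect under 2% double-positive cells with it and roughly 30% without it. Withdrawal may mimic tissue stress, although that is unproven.

Seed 20,000 macrophages and 50,000 LECs per well in 1 mL of DMEM with 5% FBS, adjusting so that they touch. After overnight attachment, wash three times with calcium- and magnesium-free DPBS. Switch to low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free BSA, with no serum or endothelial growth factors. Count five days from this switch.

There is no established feeding schedule. If the medium acidifies, replace part of it with the same BSA medium in every serum-free well. Keep one co-culture in 10% FBS as your negative control.

Gate on live singlets and report 100 × double-positive cells / all mCherry-positive cells. Macrophages that eat starved LECs also carry both colors, so follow viability in starved monocultures, mix monocultures at harvest for background, and confirm that hybrids have both labels throughout the cytoplasm and multiple intact nuclei.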